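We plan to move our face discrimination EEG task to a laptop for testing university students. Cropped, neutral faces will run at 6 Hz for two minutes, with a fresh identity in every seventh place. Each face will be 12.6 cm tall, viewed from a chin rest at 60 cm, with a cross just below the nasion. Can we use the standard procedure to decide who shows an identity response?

1. Convert the height to visual angle, using 2 × arctan(height ÷ twice the distance). Faces around 3° weaken identity responses enough that two-minute recordings often miss them, even with a significant base response. These faces span about 12°, so that problem does not arise.
2. Keep the chin rest and cross as planned. The rest holds the angle steady, and this display is suitable for detecting most young adults' responses.
3. Pool the occipitotemporal electrodes, where the identity response is concentrated.
4. Sum harmonics one to nine of 6/7 Hz, because the response is spread across them. Leave out the seventh, which coincides with the 6 Hz image rate.
5. Require z > 1.64 against neighboring frequency bins, so that each student's response is judged against their own noise.
6. Repeat any failure, since ordinary observers sometimes miss even with large faces. If it recurs, record twice at each of the other fixation positions before calling the student a weak discriminator.

Go ahead on the laptop with the standard procedure.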